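A DNA fragment of unusual length, read from both ends beside an existing Alu repeat, can mimic a new insertion. Few fragments are so unusual, but a genome library contains millions. Analysts therefore demand a different kind of read evidence near known repeats.

Similarly, a pika calling just beyond a survey boundary is sometimes recorded inside it. Add other misread signs and repeated visits, and occupancy is overestimated unless unambiguous records anchor the model. In each case, repetition turns uncommon errors into plentiful findings.

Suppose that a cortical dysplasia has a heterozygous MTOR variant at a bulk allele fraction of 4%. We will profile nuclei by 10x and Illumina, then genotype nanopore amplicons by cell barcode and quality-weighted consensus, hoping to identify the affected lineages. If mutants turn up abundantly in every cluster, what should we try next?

Here too, every acceptable-looking observation counts, so errors accumulate across the ordinary majority. Non-carrier nuclei correspond to unaltered loci and empty plots. The misleading evidence may be PCR chimeras or tag errors, though this is untested. The resulting overcount would make a restricted variant seem widespread.

With n molecules per nucleus, the expected mutant fraction is about 2 × 0.04 × mean(1 − 0.5^n), or 4–8%. Several times that suggests artifacts.

Reanalyse with a strict rule: each barcode and molecular identifier (UMI) pair must also appear in the Illumina reads for MTOR. If a large excess persists, tighten read and UMI support thresholds. Determine carrier types from strict calls, then use the original calls only to compare expression within them, checking that effect directions agree between sets. Because laboratories disagree about microglia, any that remain mutant need DNA testing before removal.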